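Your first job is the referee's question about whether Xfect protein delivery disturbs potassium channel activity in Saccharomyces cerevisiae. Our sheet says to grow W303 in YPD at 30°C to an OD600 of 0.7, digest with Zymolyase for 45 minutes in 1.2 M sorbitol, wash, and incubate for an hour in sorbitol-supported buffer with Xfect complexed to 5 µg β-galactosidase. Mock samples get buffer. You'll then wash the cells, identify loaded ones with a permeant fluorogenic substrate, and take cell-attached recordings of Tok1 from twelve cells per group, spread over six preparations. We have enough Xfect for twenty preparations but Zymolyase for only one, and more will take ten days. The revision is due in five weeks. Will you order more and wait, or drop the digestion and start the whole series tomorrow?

Dropping the digestion is tempting because the Xfect is plentiful, and a delivery reagent might get some protein into walled yeast. I doubt that a complex carrying an enzyme of roughly 465 kDa would cross the wall efficiently, but the fluorogenic substrate could tell me that in an afternoon. If loading were the only purpose of the Zymolyase, it would be worth trying.

But the same cell then meets my pipette. Tok1 sits in the plasma membrane, and a cell-attached recording needs the glass to form a gigaohm seal directly on that membrane. On an undigested cell, the tip lands on mannoprotein and glucan, typically around a hundred nanometres thick, and suction will not pull the membrane through it. Even a brightly loaded cell would give me no usable recording. The digestion is what makes the measurement possible, and omitting it would also change the delivery conditions I am meant to be testing.

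Could I stretch the enzyme instead? Dividing it six ways risks leaving too much wall on every batch. Splitting one digest across six sessions would still be one preparation, and living spheroplasts start rebuilding their walls, so they would not stay comparable.

That leaves the calendar. Ten days out of thirty-five leaves twenty-five for six preparations and twenty-four successful recordings, or two treated and two mock cells per preparation. Yeast seals can be difficult, but three preparations a week would finish in two weeks, with about eleven days for repeats and writing. There is ample Xfect for those repeats.

I am sure the digestion has to stay, and reasonably confident about the deadline. I'll order Zymolyase today and run the series when it arrives. Meanwhile, I'll spend the existing enzyme on one complete pilot, so that any trouble with loading or sealing appears during the wait.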